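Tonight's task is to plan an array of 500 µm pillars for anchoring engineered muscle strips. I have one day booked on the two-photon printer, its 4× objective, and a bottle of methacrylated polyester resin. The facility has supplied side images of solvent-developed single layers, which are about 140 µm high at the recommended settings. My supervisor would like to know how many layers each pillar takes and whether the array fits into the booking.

On paper, four layers at 120 µm intervals reach 500 µm. I won't budget on that, because geometrical contact says little about whether a pillar will withstand the developer. It could emerge bent, shortened or not at all. Allowing for a roughly fivefold overestimate puts me nearer 25 µm and fifteen to twenty layers. This ratio is not established across resins, so the morning goes to measuring our own limit.

First I'll lay out pillar-height blocks at intervals of 8, 15, 20, 25, 30, 45, 70 and 120 µm, using several power and speed pairs that leave single layers standing. Hatching, surface preparation and development must be those of the array. Next I'll image their profiles, reject damaged blocks, and compare the remaining heights with the design. Any that are whole but oversized are probably overcured. The biggest interval that consistently gives a faithful block sets my layer count.

If the array then overruns the booking, I'll push the scan speed and confirm survival. Spreading the layers out and compensating with laser power would probably cost me the pillars. Before committing the afternoon, I'll check one real pillar both as written and after its wash.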